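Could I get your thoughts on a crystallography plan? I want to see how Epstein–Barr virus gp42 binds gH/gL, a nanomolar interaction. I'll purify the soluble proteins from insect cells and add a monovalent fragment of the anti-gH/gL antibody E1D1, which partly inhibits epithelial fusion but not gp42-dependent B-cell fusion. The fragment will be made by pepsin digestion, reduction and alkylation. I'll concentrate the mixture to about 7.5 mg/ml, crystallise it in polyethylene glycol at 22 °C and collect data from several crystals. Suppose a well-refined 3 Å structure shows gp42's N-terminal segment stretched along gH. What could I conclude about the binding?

The first consideration is whether the antibody fragment could create the observed arrangement. E1D1 partly inhibits epithelial fusion, so it is not functionally inert. To mislead here, however, it would have to displace gp42 or remodel its binding surface. Its failure to inhibit gp42-dependent B-cell fusion argues that the functional interaction survives, and the structure will show directly whether it touches gp42. Pepsin digestion, reduction and alkylation give an ordinary monovalent Fab′, and once that is purified there is little reason for the treatment to affect the glycoproteins.

Crystal packing could also position a flexible segment. Yet 7.5 mg/ml of a complex of roughly 170 kDa is about 45 µM, thousands of times a low-nanomolar dissociation constant, so the genuine site should be essentially full. Lattice contacts might move a loose end or adjust the orientation of gp42's globular domain, but they are unlikely to displace a tightly bound segment and lay it along a different, extensive surface. Inspection of symmetry neighbours will identify any locally affected stretches.

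The remaining limit is resolution. At 3 Å, the backbone path and bulky side chains should be clear, while waters and exact hydrogen-bond geometry generally will not be. The sequence register of an extended strand deserves checking against an omit map, using aromatic residues as landmarks.

The structure would therefore support the straightforward conclusion that gp42 grips gH/gL through an extended N-terminal segment making a series of contacts along gH, very probably as it does in solution. It would identify the gH domains and residues involved and offer a good explanation for the nanomolar affinity. Ranking those contacts by energy would require mutant or peptide binding measurements, and the structure alone would not establish how binding leads to fusion.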